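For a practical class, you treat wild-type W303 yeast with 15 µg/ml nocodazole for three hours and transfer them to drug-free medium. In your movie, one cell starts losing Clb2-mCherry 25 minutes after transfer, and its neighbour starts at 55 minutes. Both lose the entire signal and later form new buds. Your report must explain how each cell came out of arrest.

Question 1. What can you conclude about these two cells?

Both activated APC/C, but their attachment status is unknown. After this treatment, something like three-fifths of complete degraders can be expected to slip, starting with Mad2 still at kinetochores. Slippers tend to go earlier, yet neither timing nor rebudding classifies an individual cell.

Question 2. Why would a cell slip when the poison has been removed?

Its kinetochores may need an hour to reattach. As fewer remain unattached, the inhibitory signal probably weakens until a random fluctuation can switch APC/C on. Removal could therefore promote slippage, though this explanation rests on modelling.

Question 3. How would you identify the route in a repeat experiment?

Follow Mad2-GFP and Clb2-mCherry together from G1. Deconvolve the Mad2 stacks, project their maxima, and apply a Laplacian-of-Gaussian filter. Read each cell's brightest value at the frame where smoothed Clb2 begins a sustained decline, since a focus could vanish later. Values above 1.1 times the highest G1 reading indicate slippage, and lower values indicate satisfaction. Check that shifting this threshold slightly preserves your conclusion.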